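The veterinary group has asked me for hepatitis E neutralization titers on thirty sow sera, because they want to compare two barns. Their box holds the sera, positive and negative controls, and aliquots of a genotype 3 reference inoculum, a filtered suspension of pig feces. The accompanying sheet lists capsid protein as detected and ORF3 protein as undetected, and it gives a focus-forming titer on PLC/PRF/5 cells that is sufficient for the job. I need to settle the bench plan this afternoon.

A neutralization titer arises when antibodies bind exposed capsids and fewer cells become infected, so my counts will depend on what covers the particles. Hepatitis E virus in culture supernatant or blood usually carries a host membrane that keeps those antibodies away. An ORF3-negative result cannot rule that out, since PLC/PRF/5 cells release enveloped particles even when the gene is knocked out. Had I been sent their supernatant, I would give it 2 hours in 1% sodium deoxycholate at 37°C and then ultrafilter it.

This inoculum comes from feces, however. Virus shed by that route has already lost its membrane through exposure to bile. PLC/PRF/5 cells enter my assay only as the readout, after the antibodies have had their chance to bind. I have no reason to add detergent.

I will mix about 100 focus-forming units with fourfold serum dilutions, start with 1 hour at 37°C, and run the usual controls alongside. Then I will compare the barns using the reciprocal dilutions that halve the focus count.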